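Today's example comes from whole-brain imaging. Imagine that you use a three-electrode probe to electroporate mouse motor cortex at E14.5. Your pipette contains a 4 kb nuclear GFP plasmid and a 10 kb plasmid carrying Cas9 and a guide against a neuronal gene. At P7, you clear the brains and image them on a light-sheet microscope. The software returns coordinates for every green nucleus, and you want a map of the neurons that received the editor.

A map of all green nuclei would probably extend too deep, because the lowest cells are the likeliest to lack Cas9. You might expect the reverse, with the big plasmid diluting out and remaining only in early-born, deep neurons. But think of the embryonic wall as a gel. Small DNA appears to travel farther, catching older cells on their way out. Large DNA mainly enters cells beside the ventricle, whose later-born offspring climb to the top. Your third electrode does not make those molecules equally mobile.

So first, and most importantly, match the lengths. Pad the reporter to about 10 kb. Second, run each preparation uncut to check for similar supercoiling, and keep the stocks cold. Third, match molarity by making mass concentration proportional to length, with no more than about 4 µg/µL altogether. That adjustment alone would not have rescued your original mix.

Fourth, check brightness. If a large reporter is too dim, or you want distinct colors for staggered cohorts, use a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Titrate each stock between hemispheres toward equal color counts, remembering that around 150 ng/µL can erase the unswitched color and dim the other. Switched cells will tend to lie higher, but switching does not prove that Cas9 arrived, so stain for it.

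Fifth, measure each cell's distance from the pia and compare populations within each brain, because field strength and embryo age vary. Your replicates are animals. With unequal plasmids, expect overlapping bands offset by a few tens of micrometers.

Sixth, verify that a size-matched fluorescent pair shows no offset, and swap fluorophores, since deep cells tend to be dimmer.

The evidence is modest, stronger for size than for supercoiling, and penetration is inferred from expression. No formula predicts your offset, so measure it in a pilot.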